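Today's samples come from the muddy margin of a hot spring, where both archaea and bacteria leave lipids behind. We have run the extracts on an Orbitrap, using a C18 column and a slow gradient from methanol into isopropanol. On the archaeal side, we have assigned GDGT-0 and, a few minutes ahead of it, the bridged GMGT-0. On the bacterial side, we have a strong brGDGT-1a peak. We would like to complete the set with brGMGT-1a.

Notice that the pair we have assigned is isoprenoid, while the pair we want to complete is branched. You might reason that a bridge makes any molecule more compact and so brings it off the column sooner. Follow that reasoning here and you could declare the lipid absent while it sits under the tail of your strong peak. Expect brGMGT-1a slightly behind brGDGT-1a, split in two, with delays of about 0.4 and 0.7 minutes. Why the families differ has not been established.

So mark the apex at m/z 1022.010, plot 1019.994 within 3 ppm, and examine the following minute before scanning the rest. Then fragment every candidate, because brGDGT-1b has exactly the same formula. If a whole alkyl chain comes away easily, you have an unbridged lipid. The bridge holds that loss down.

Those timings have a narrow basis, and hot spring mud may hold different isomers. To check your assignments, run a characterised extract in both normal and reversed phase and see whether the distributions agree.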